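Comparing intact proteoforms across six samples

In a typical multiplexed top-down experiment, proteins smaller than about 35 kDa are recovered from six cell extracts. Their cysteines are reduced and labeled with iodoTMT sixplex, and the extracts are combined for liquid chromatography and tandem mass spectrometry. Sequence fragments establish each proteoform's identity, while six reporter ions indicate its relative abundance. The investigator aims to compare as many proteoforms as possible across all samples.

These two readouts require different collision energies. Conditions that sequence an intact protein well are usually too gentle to liberate its reporters. Consequently, stepped HCD at 30/40/50%, familiar from peptide work, may fully quantify only one cysteine-containing identification in four. Accurate ratios among that minority are no evidence of good coverage.

The remedy is to record two MS2 spectra for each precursor. CID at 25% normalized energy supplies the identification, and HCD at 80% supplies the reporters. The slower cycle loses nearly a third of identifications but approximately doubles the quantified total. Only cysteine-containing proteoforms with all six reporters should be accepted.

Experiments are sized with the following relationship:

Quantified count = identifications × cysteine-containing fraction × reporter completeness.

Even with separate scans, completeness is only about 0.6. With a cysteine-containing fraction near 0.4, a reasonable assumption for small bacterial proteoforms, roughly a quarter of all identifications become measurements.

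Support for these values is narrow, so completeness should be determined in a local pilot. They may not hold for amine-directed tags and do not apply to peptides.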